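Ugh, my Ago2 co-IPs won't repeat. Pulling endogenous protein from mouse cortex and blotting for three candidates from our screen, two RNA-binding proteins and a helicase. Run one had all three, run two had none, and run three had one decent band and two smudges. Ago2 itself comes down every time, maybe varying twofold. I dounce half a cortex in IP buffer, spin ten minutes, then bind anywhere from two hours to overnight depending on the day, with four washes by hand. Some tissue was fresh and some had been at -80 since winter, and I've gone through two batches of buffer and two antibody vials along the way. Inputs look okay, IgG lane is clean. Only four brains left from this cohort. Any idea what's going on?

I most suspect variable RNA degradation. All three candidates could associate with Ago2 through shared RNA, so tissue RNases and binding times from two hours to overnight could remove them together while Ago2 stays put. Uneven washing or a difference between buffer batches comes next, followed by fresh versus frozen tissue. The antibody is least likely, since Ago2 keeps coming down. Check whether run two was the overnight, frozen or new-buffer run.

Save the four brains and test spare cortex first. Split one lysate into two hours with RNase inhibitor (about 200 U/ml), two hours with RNase A (100 µg/ml), and two hours and overnight with neither. Loss with RNase A shows RNA dependence, while loss only overnight implicates time. If all four look alike, compare buffers, then fresh and frozen halves of one brain.

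Then fix the protocol at one buffer batch, one antibody lot, two hours of binding and four timed three-minute cold washes at 150 mM salt, with RNase inhibitor if needed. Dounce frozen tissue straight into buffer without thawing it first. Process half a cortex from each remaining brain together, match total protein, and quantify partners relative to recovered Ago2.

If the pilot stays patchy, try 0.1 to 0.3% formaldehyde crosslinking, bearing in mind that this supports proximity rather than direct binding.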